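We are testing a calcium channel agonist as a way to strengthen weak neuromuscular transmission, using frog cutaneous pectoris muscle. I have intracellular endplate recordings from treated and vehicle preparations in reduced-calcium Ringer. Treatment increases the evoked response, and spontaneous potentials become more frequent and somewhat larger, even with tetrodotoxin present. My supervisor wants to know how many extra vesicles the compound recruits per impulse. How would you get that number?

Measure the single-vesicle response from evoked potentials, with calcium lowered until most impulses release nothing. Your treated minis may contain multiple vesicles, which would make the compound look less effective if you used them as the divisor. Such inflation can survive both tetrodotoxin and calcium-free solution.

First obtain the average endplate potential, V, in your working Ringer. Leaving out tetrodotoxin, adjust calcium downward to about 80% failures. Do this separately for agonist and vehicle, and expect the agonist to need a lower level. Keep shocks comfortably suprathreshold and continue until you have around 100 responses with the proper latency. The lowest nonzero peak in their histogram is centered on q.

Calculate vesicles per impulse as V/[q(1 − V/D)], where D is the reversal potential less the resting potential, and subtract vehicle from treated. Make sure resting potential and input resistance stay comparable between solutions.

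The case for multivesicular minis comes indirectly from mutant flies and may not hold for your drug. Check that q survives another calcium reduction unchanged. Should it equal the treated mini amplitude, the usual ratio will do.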